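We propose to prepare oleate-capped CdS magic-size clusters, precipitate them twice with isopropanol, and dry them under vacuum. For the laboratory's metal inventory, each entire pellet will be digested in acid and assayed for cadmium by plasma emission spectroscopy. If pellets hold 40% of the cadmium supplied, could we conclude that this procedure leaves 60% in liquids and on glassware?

Reviewer's comment: A delicate material is being isolated before analysis, and isolation can generate new forms. These mislead whenever the measurement depends on form. Oleate-capped clusters can partly become quantum dots during purification, and temperature can switch their isomer. Labs differ on this, so structural work calls for phenylacetate ligands, temperature control and spectral checks.

Your assay, however, dissolves the whole pellet and counts cadmium atoms. An atom counts equally whether it came from a dot or either isomer, and you are asking only where this procedure sends the metal. The conclusion would hold. Keep the oleate recipe and digest the pellets as proposed.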